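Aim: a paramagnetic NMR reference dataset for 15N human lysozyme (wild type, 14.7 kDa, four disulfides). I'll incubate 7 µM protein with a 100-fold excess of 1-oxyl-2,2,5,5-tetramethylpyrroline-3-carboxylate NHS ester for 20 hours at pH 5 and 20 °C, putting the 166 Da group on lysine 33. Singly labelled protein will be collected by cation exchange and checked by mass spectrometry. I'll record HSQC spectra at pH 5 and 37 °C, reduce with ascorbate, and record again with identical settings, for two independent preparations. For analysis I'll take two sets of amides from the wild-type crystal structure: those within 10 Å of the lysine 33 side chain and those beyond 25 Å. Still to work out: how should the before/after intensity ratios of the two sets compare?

The protein first spends 20 hours at pH 5 and 20 °C, conditions in which lysozyme is very stable. It then carries a small ring on lysine 33 and has lost one positive charge. Could that distort the fold? The lysine is on the surface, four disulfides brace the structure, and 37 °C is roughly 40 degrees below the melting temperature. Substantial unfolding would require losing most of the folding stability, whereas a surface acylation usually costs little. Overlaying the reduced spectrum on that of unlabelled protein should show mainly local shifts.

In the NMR tube, each molecule also meets its neighbours' labels. These encounters could weaken distant peaks, but lysozyme is strongly positive at pH 5 and largely monomeric at modest concentrations, so the effect should be small. Cation exchange has already removed most free label.

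Ascorbate then converts the nitroxide to a diamagnetic hydroxylamine. It is a poor reductant of disulfides, so a small excess from a fresh, pH-matched stock leaves the same folded protein, given time for reduction to finish.

The ratios should therefore follow the inverse sixth power of distance. With a tumbling time of roughly 6 ns, the added proton relaxation is about 300 per second at 10 Å from the electron, 25 at 15 Å and 1 at 25 Å, against an intrinsic rate near 20. The flexible label extends several ångströms beyond the lysine, which blurs these distances without closing the gap between the sets.

Amides within 10 Å should have much lower before/after ratios, roughly 0 to 0.4, with many peaks invisible until reduction. Those beyond 25 Å should lie around 0.9 to 1.0 after correction for dilution. Both preparations should show this contrast, as expected for native lysozyme labelled at lysine 33.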